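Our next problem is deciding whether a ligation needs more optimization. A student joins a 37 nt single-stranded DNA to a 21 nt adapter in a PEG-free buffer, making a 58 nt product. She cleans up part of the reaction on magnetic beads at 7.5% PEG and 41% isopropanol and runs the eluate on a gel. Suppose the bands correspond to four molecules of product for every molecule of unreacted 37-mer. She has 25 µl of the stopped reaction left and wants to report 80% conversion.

Divide each band by the recovery for its own length before you calculate conversion. The gel shows what survived the beads, and these strands survive very unequally. Although 41% sounds like plenty of isopropanol, it captures only about a tenth of a 37-mer, against about four-fifths of a 58-mer.

Her four parts of product therefore represent 4/0.8, or five parts, before cleanup. Her one part of substrate represents 1/0.1, or ten. Conversion is five out of fifteen, roughly a third, so this ligation probably needs more work. That correction is only approximate, and she should confirm it with a better cleanup.

First, let the shortest strand she needs to count set the concentration. The 37-mer reaches half recovery near 48% isopropanol and needs at least 51% for good recovery. Most of the 21 nt adapter will still be lost, which does not affect this calculation.

Second, hold PEG at 7.5%. With sample volume X and isopropanol percentage Q, the total is V = X/(0.625 − Q/100). She needs 0.375V of beads in 20% PEG and 2.5 M NaCl, plus QV/100 of pure isopropanol. For 25 µl at 51%, that is 82 µl of beads and 111 µl of isopropanol.

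Third, calibrate before using the remaining sample. Recovery can shift with the beads, the buffer and oligo modifications. She should take each length alone through 48%, 51% and 54%, comparing input and eluate by fluorometry. She should then check a known mixture by electrophoresis, because strands can behave differently together.

Finally, clean up the sample, divide each molar amount by its measured recovery, and calculate product over product plus substrate. When she later wants purified product, 41% becomes useful, precisely because it leaves most substrate behind. For that preparation, the product going in must equal the amount she needs divided by about 0.8.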